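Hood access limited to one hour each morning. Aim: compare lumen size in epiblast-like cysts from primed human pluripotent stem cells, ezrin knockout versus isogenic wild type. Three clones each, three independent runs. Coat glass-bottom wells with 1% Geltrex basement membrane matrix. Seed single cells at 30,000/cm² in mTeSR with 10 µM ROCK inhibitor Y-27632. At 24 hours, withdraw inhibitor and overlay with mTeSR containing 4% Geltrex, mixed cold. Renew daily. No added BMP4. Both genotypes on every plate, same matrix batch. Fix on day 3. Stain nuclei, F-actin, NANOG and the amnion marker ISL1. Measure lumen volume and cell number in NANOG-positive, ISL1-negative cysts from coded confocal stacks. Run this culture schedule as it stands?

I'm measuring an actin-lined cavity among NANOG-positive, ISL1-negative nuclei, about 48 hours after inhibitor withdrawal and overlay. The schedule has to deliver enough of those cysts without creating a genotype difference of its own.

My first concern is identity. Primed cells can form amnion-like cysts without added BMP4, through their own BMP signalling, and those have lumens too. But that is favoured by a soft, thick gel bed combined with an overlay. A 1% coat on glass is a thin film on a rigid support, and I have only two days of overlay in mTeSR. I expect mostly epiblast-like cysts, and the two markers will identify any that drift.

Could I get flat colonies with no cavity instead? The 4% overlay supplies matrix above the cells, giving them the cue to polarize inward, and mixing it cold prevents premature gelling. At 30,000/cm², cells start roughly 60 µm apart, which suits small clusters. Y-27632 could interfere with actomyosin and ezrin regulation, but it covers only the vulnerable first day and is gone two days before measurement.

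Could a real knockout lumen go unseen? Losing ezrin may weaken apical actin, but cortical actin should still outline the cells, and the stacks will show a cavity free of nuclei. They also distinguish a closed lumen from an open pit. A smaller lumen might just reflect fewer cells after poorer survival or growth, but I'm counting cells per cyst, so I can separate those readings. Radixin or moesin could compensate, though that would be a real result about ezrin loss and no fault of the schedule.

Three clones per genotype and three runs address clonal and run variation. Shared plates and one matrix batch keep handling matched, and coding protects the measurements.

That leaves the hood. Seeding, overlay and renewal fall on successive mornings, about 24 hours apart, and fixation needs no sterile access. Seeding six lines is the busiest session, but they can be dissociated in parallel, and nothing requires a second visit that day.

I'll run the schedule as it stands.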